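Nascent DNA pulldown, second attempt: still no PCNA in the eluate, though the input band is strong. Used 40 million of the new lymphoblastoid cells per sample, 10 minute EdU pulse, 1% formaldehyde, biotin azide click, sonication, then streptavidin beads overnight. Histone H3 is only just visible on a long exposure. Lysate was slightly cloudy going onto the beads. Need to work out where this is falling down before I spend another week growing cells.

My best bet is that too little labeled chromatin is reaching the beads. H3 should be easy to see, so I need to fix overall recovery before worrying about PCNA.

The likeliest cause is too few cells. Standard iPOND uses about 100 million per sample, and these lymphoblastoid cells probably have fewer in S phase than 293Ts. I'll aim for 100 to 200 million, fed the day before and still below about 0.8 million per ml. I'll add formaldehyde straight to the culture, since spinning first gives PCNA time to leave the labeled DNA.

Next is incomplete sonication, which fits the cloudiness. Strong input PCNA doesn't exclude this, because much of it isn't on chromatin. I'll sonicate cold in 1% SDS until translucent, spin at 16,000 g for 10 minutes at room temperature so the SDS stays dissolved, then filter and dilute 1:1 with PBS. A reverse-crosslinked aliquot should show fragments around 100 to 300 bp.

Third is a weak click. I'll permeabilize in 0.25% Triton for 30 minutes, then use 10 µM biotin azide, 2 mM copper sulfate and 10 mM freshly made ascorbate for 1 to 2 hours.

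Before scaling up, I can separate these with a few million cells. I'll pulse with 10 µM EdU, click with fluorescent azide and run flow alongside a line that labels well. Few but bright positives would mean a low S-phase fraction, dim lymphoblastoid cells alone would mean poor incorporation, and failure in both would implicate the reagents. I'll also dot blot DNA from any leftover input and flow-through with streptavidin-HRP. No input biotin despite good flow staining points to the biotin click. Plenty in the flow-through means poor capture, calling for more beads and better washing out of free biotin azide.

The full repeat gets a no-click control and a 60 minute pulse as a capture control. If H3 recovers but PCNA doesn't, I'll try a 15 to 20 minute pulse, elute for 25 minutes at 95 °C and load the whole eluate.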